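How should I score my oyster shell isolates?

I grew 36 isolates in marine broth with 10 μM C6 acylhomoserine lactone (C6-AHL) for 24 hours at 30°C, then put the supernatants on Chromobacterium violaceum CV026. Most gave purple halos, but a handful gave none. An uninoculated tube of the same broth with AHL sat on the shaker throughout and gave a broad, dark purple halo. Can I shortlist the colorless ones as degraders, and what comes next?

Yes, shortlist them and carry on in marine broth.

This readout misleads when the medium abolishes the halo by itself, as seawater-based R2A and casamino acids media can. Every isolate then looks active, and the cells must be moved into phosphate-buffered saline for the AHL incubation. Your uninoculated broth went through the whole incubation and still gave a strong halo, so that problem is absent. A transfer would only discard secreted enzymes and possibly stress your isolates.

Here is how to follow up.

1. Regrow each candidate in the same broth with 10 μM C6-AHL for 24 hours at 30°C and about 150 rpm. Include uninoculated broth with and without AHL.
2. Measure each culture's final pH. It should be below 7.5, since growth can make broth alkaline enough to inactivate the signal.
3. Spin out the cells. Overlay LB agar with 5 mL of 0.7% soft agar containing overnight CV026 diluted 1:100, cut 6 mm wells, and load equal volumes of supernatant.
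4. Read after 24 hours at 30°C. Provided the AHL control is again clearly purple, keep the isolates whose halos are reduced or absent.
5. Repeat the incubation with grown cultures, comparing live portions with portions killed at 100°C for 15 minutes. If dead cells also remove the halo, suspect adsorption or heat-stable activity.
6. Extract samples and the incubated control with ethyl acetate, and measure C6-AHL by liquid chromatography with mass spectrometry. Percent loss is 100 × (1 − sample signal / incubated control signal).

Call them candidates until that last measurement confirms depletion.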